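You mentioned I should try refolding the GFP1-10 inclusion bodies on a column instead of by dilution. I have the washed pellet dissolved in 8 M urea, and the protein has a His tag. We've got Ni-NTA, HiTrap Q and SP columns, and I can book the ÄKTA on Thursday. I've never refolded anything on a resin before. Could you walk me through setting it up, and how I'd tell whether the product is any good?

Use the Ni-NTA, which binds well in urea. Spin and filter the sample, and adjust it to 8 M urea, 50 mM Tris pH 8, 300 mM NaCl and 10 mM imidazole. Make the urea fresh, and avoid EDTA and DTT (0.5 mM TCEP is fine). Load only 2 to 3 mg per mL of resin, because crowding promotes aggregation.

Wash with 10 column volumes, then run a gradient over 30 volumes into the same buffer with 10% glycerol and no urea, at about 0.5 mL/min for a 1 mL column. Watch the pressure. Wash with five more volumes, elute with 300 mM imidazole, and desalt into 100 mM Tris pH 7.4, 150 mM NaCl and 10% glycerol.

Good GFP1-10 is essentially nonfluorescent, so test it by complementation. Mix about 2 µM with a fivefold excess of GFP11 peptide and follow fluorescence (485 nm excitation, 510 nm emission) overnight, alongside a no-peptide blank. Check purity on a gel and aggregation by size exclusion, if available.

If little elutes, it has probably precipitated on the resin. Recover it with 8 M urea plus imidazole and retry with a lighter load. Keep half your material back, and dilute a little twentyfold into the final buffer on Thursday. That gives you both a benchmark and a fallback.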